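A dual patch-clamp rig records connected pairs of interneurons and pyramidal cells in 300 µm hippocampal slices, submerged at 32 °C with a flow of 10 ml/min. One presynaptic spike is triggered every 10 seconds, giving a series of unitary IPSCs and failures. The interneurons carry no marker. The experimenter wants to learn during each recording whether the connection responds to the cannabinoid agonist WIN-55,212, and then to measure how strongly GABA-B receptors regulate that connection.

Most people would first apply WIN until the response levelled off, find that it barely washed out, and conclude that nothing can follow it. Consider, however, what each measurement requires.

Let A be the baseline mean amplitude, w the fraction suppressed by WIN, and b the fraction suppressed by baclofen. During WIN, the mean is A(1 − w). Classification requires only that Aw exceed the ordinary fluctuation of baseline averages. It does not require a plateau.

If a suppression r remains after washing, the response in baclofen is A(1 − r)(1 − b), assuming independent effects. Because the two receptors share downstream targets, that assumption is unsafe, and r needs to be near zero. An antagonist restores amplitude but leaves CB1 receptors occupied.

WIN is lipophilic, so prolonged exposure probably loads the tissue and raises r after the classification is already clear. The solution is to stop early and wash fast.

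1. Maintain 10-12 ml/min and about 32 °C, and measure A over 5 minutes.
2. Deliver 1 µM WIN for just 2 minutes.
3. Estimate w from all sweeps in the dip, failures included, and judge it against baseline windows of matching length. Sensitive connections should give around 0.4, although values vary widely.
4. Rinse with ordinary solution for about 5 minutes. Require a stable return to the baseline range, extending the rinse or rejecting the pair if necessary.
5. Deliver 10 µM baclofen for 5 minutes. Calculate b = 1 − (mean during minutes 3-5)/(recovered mean).
6. Substitute 5 µM CGP55845 and look for recovery as a check on rundown.

Support for this timing is thin, so confirm reversal in pilot pairs. The pulse probably underestimates maximal inhibition, making w useful only as a label. Finally, r near zero shows functional recovery without proving that the receptors are empty. If receptor interactions matter, give some pairs baclofen first.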